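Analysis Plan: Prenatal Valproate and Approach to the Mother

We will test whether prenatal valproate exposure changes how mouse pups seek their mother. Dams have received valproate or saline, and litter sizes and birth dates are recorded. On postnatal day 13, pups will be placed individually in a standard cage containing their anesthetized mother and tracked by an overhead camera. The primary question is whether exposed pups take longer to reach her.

Interpreting latency depends chiefly on the test floor. On completely clean bedding, most pups of this age may freeze despite the mother's scent. Latencies would pile up at the cutoff, which could mask a treatment effect or make altered fear resemble altered attachment. All trials will therefore use bedding that smells of home.

1. We will reserve enough soiled bedding from each litter's cage for all its trials, matching the sampling location and days since cage change across litters.
2. Each trial will use 30 cc of that bedding mixed with 100 cc of clean corncob, about 23% soiled by volume. We will spread it evenly so that no spot competes with the mother.
3. Because the recipe rests on limited evidence, we will pilot it with untreated pups from several litters and confirm that most reach the mother. Freezing will prompt a review of the bedding first. Slow but active approaches will prompt a longer trial, weighed against longer separation. Settings will then be fixed for both groups.
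4. The mother will lie in a consistent position, and each pup will start alone at the far end. Recording will last five minutes unless the pilot indicates otherwise. The mother and waiting pups will be kept warm.
5. Between pups, we will discard the bedding, clean and dry the cage, and add another portion of the same litter's mixture. We will never substitute plain corncob or another litter's bedding.
6. We will define zones along the mother's belly and back, and report entry into either, latency, summed time in both, and mean distance to the nearer zone. Immobility will be scored separately.
7. We will test several pups per litter and compare latencies using a survival model that accounts for litter. Pups that never arrive will be censored at the cutoff, since they might have approached later.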